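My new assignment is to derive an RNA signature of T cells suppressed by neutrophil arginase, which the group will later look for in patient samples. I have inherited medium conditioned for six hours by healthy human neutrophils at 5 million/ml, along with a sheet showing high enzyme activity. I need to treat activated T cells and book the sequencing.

The six-hour harvest is what matters. A small stimulant appears within minutes, whereas arginase needs around two or three days of conditioning to win out. Despite that activity sheet, my "suppression signature" could describe boosted proliferation.

Before booking, I will make 0.5-, 24-, 48- and 72-hour batches, with and without 1 mM nor-NOHA from the beginning, since the published timing is only a provisional guide. I will sequence a condition only if arginine has fallen, proliferation is below the donor's activated medium control, and the inhibitor rescues it.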